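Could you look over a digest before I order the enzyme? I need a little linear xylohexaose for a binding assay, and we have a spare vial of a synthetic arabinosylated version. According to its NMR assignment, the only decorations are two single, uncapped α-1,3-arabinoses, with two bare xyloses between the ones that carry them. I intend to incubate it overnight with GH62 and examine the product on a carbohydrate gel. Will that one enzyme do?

Yes, go ahead with GH62. It can stall when the xylose directly beside an arabinose-bearing one carries arabinose or glucuronic acid, and GH51 is then the better choice. Reports of that blocking vary, so check it with known standards if you ever use such substrates. Your arabinoses have bare xyloses between them, so both should come off. Run the overnight digest in the supplier's buffer, then load it beside untreated material and a linear marker ladder. Look for free arabinose and a product band level with xylohexaose, and purify as usual.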